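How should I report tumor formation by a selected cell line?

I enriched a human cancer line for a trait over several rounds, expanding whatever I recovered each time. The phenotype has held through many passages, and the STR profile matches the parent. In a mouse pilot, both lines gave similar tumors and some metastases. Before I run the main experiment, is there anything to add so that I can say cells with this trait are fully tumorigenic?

The words "expanding whatever I recovered" stand out, because they mean the line was never cloned. It may contain plenty of parental-like cells despite its steady phenotype and matching STR profile. Those cells can generate nearly all the tumors and metastases, which would also make your groups look alike. You need to compare the selected cells' share going in with their share in each lesion.

1. Identify a heritable marker now, using DNA-content flow cytometry and copy-number profiling of both lines. Profile sorted peaks individually, as bulk DNA averages them together. Barcoding characterized clones is a fallback.

2. Reserve part of the injection suspension and quantify its subpopulations. Use DNA index = sample G1 position / diploid human lymphocyte G1 position. Differences inside the peaks' coefficient of variation, around 2–4%, are uninterpretable. To distinguish near-tetraploid G1 from parental G2/M, remove doublets and check for another G2/M peak at twice that signal.

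3. Collect all tumors, recurrences and accessible metastases without fixative. After freezing a portion for DNA, mince the tissue in 0.1 M citric acid with 0.5% Tween-20, strain the nuclei through 50 µm mesh, and stain them with DAPI.

4. Express each subpopulation as a fraction of human tumor nuclei, omitting the mouse peak below the lymphocyte standard. Compare every lesion with the suspension.

5. Verify descent independently, since ploidy can shift. An amplification exclusive to parental-like cells, if present in tumors, favors their outgrowth over chromosome loss by selected cells.

Credit only the populations you recover. For the pilot, say that the mixed line formed tumors and the responsible cells are unknown. Should the selected cells prove depleted, that would not show that your trait generally reduces tumorigenicity. To learn whether they form tumors alone, clone or purify them, confirm the trait, and inject them by themselves.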